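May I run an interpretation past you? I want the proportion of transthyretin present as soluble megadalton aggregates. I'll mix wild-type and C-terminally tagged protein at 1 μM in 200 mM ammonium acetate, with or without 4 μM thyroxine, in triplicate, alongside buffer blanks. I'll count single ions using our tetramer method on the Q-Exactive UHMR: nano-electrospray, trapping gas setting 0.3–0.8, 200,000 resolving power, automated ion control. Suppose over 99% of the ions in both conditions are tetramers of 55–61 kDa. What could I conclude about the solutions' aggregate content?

The trapping gas setting of 0.3–0.8 is what catches my eye. Low pressure helps single tetramer ions survive long transients, but megadalton ions carry much more kinetic energy and generally need more collisional cooling to be trapped. With ion optics and an m/z window also chosen for tetramers near m/z 4,000, aggregates at roughly 12,000 and above could go largely unrecorded.

Would that change the interpretation? Yes, because the loss falls on exactly what you want to count. You could get 99% tetramers from either a clean or a heavily aggregated solution, and neither blanks nor triplicates would reveal it. Agreement with and without thyroxine tells you little if both measurements miss aggregates. Counts also need mass weighting: one 2 MDa particle per 99 tetramers holds about a quarter of the protein.

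So you could conclude that tetramers dominate the detected ions, but the aggregate content remains unknown. I'd reacquire with more gas and high-mass tuning, check recovery with a known megadalton standard, and quantify the fraction by SEC-MALS with a mass balance.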